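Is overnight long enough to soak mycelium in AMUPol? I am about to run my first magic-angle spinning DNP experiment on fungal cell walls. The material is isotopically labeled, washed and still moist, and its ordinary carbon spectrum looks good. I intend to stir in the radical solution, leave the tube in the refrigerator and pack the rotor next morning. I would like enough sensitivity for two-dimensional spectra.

More time is unlikely to help. Intact mycelium can show no enhancement after any length of soaking, probably because the radical cannot get close to the tightly packed wall polymers unaided. You need to grind it in the solution.

Put about 5 mg in a small mortar with 50 µL of freshly made 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Work it thoroughly with the pestle for 10–15 minutes, since a quick knead is no substitute. This can make the difference between no gain and about 30-fold, which is roughly 900-fold in measuring time.

At about 100 K, record matching carbon cross-polarization spectra with microwaves on and off, and take the intensity ratio at 99–105 ppm. Strong glycerol peaks prove nothing about the wall. A ratio around 30 and a buildup time of 3–5 seconds mean you are ready. If the wall lags far behind the solvent, grind again. If neither is enhanced, check the radical and microwaves.

This has not been widely tested across fungi, so let that measurement set your final grinding time.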